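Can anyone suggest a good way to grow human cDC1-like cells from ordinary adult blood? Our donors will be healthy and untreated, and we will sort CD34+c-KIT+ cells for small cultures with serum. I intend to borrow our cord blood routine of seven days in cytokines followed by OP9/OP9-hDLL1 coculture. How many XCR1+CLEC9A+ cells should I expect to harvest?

Don't count on cord blood numbers, since these adult progenitors won't expand during that first week. Put them directly on feeders, and swap parental OP9 for human bone marrow mesenchymal stromal cells (MSCs). That swap gives around ten times as many live cells, with a larger fraction carrying your markers.

Seed round-bottom 96-well plates with 3,000 feeders per well, three parts MSCs (16 Gy) to one part OP9-hDLL1 (30 Gy). Use IMDM, 10% fetal calf serum and 50 μM β-mercaptoethanol. Next day, add 1,000 progenitors with FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 ng/mL each, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. Renew half the medium and cytokines weekly, harvesting on days 14 to 21. Expect roughly 45 loosely defined cDC1-like cells per progenitor, only some with the complete phenotype.

Not every lab sees the same benefit. With two or three donors, run this beside your routine and beside direct OP9/OP9-hDLL1 plating with the same cocktail. Switch if MSCs clearly give more live and double-positive cells per progenitor after 14 days on feeders.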